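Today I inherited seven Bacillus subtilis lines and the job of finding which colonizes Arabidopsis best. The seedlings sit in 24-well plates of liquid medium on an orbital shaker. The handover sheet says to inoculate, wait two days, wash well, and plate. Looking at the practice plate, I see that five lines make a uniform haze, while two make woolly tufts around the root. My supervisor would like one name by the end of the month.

The instruction to wash well bothers me. Those tufts may be biofilm, which can grow thicker than the root and mostly tear away in a rinse. If I wash until they vanish, I could discard the very growth I am meant to count, and no later sonication will bring it back. Loose pieces may also seed other roots, so I need to measure spread too.

I will colonize two batches of at least six matched seedlings per line for 48 hours, with a few more for pictures. Each gets two slow dips in fresh medium, however woolly it remains. Photographing the extras in the well and after dipping will show me which lines lose material.

The first batch gets harvested straight away. From the second, I will move each intact seedling into fresh medium next to a sterile one, noting which is which and adding no bacteria. After 48 hours at about 90 rpm, I will dip and harvest the newcomer.

For every harvested root, I will measure its length, vortex it with glass sand in 1 mL of saline for five minutes, and look under the microscope for surviving clumps or chains, since both depress counts. Then I will plate dilutions. CFU/mm equals colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm).

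That gives me two rankings by mean log CFU/mm. If they agree, I have my name. If they differ and the pictures show tufts falling away, the direct counts are only floors, and I will lean on spread. I cannot turn pictures into a correction factor, and the new roots lose cells in the rinse as well. Spread also blends donor load, dispersal, attachment and growth. My report will say that the winner is best in liquid and still needs testing in pots.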